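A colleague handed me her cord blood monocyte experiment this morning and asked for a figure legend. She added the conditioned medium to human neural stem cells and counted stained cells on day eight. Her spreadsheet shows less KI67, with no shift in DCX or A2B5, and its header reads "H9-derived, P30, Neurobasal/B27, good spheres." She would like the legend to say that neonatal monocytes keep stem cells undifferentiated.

Neurobasal/B27 at passage 30 is what catches my eye. That medium can let division slow while concealing a differentiation response, and cells this old may have lost their glial response despite making good spheres. Before endorsing her claim, I'll thaw a stock below passage 10 and test one supernatant batch in both her medium and KnockOut DMEM/F-12 with 2% B27, including cell-free blanks and a positive differentiation control. Support for masking is still slim, so that comparison must decide. For now, my legend will restrict the finding to her conditions and acknowledge a possible false negative.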